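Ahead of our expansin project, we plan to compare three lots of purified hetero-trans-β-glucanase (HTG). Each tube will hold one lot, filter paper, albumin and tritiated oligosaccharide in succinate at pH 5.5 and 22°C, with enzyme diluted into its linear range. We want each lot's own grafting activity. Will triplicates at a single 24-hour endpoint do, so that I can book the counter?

Replication is only useful if the conditions let the difference show, and an enzyme's optimum can be a poor place to see what a partner protein adds. Bacterial expansin's stimulation of HTG is insignificant at pH 5.5 and strongest at 4.5, for unknown reasons. Triplicates at 5.5 would be a poor way to compare expansin lots.

Your comparison, though, concerns the enzyme's own activity. For that, its optimum is the standard choice, and within the linear range one endpoint measures the rate.

Book the counter for nine samples plus inactive-HTG blanks. Run them together at pH 5.5 with the albumin, stop with formic acid at 24 hours, allow another two days for the alkali and water washes, and compare the blank-corrected means.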